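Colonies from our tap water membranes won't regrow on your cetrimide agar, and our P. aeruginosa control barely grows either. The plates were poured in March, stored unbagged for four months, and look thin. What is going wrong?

The plates have almost certainly dried out. Four months unbagged would explain their thinness, and water loss concentrates the cetrimide and salts until even P. aeruginosa struggles. Discard the batch, as adding water won't reliably restore it.

Pour fresh plates about 4 mm deep (25 mL per 90 mm dish), including glycerol as the label directs, usually 10 mL per litre. Streak a fresh overnight control onto a new plate, an old plate and a nonselective agar, then incubate at 35 to 37 °C for 24 to 48 hours. Poor growth on only the old plate confirms the storage problem. If all three are poor, check the incubator and revive a new control vial. If only the nonselective plate grows well, check your weighing and autoclaving, then send us the lot number.

Meanwhile, transfer your tap water colonies to nutrient or tryptone soya agar today, so stressed cells can recover before retesting. Some may still fail on good cetrimide because they are other species. Treat negatives from the old batch as invalid back to the last satisfactory control, and resample where the colonies are lost.

Store future plates inverted in sealed bags at 2 to 8 °C and use them within about a month. Weighing a marked plate gives an early warning, with losses above about 5% suggesting excessive drying.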